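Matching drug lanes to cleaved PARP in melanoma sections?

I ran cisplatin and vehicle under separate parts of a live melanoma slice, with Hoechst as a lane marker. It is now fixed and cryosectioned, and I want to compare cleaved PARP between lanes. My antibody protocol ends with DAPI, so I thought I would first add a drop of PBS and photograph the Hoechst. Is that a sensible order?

Skip the drop and take that photograph dry. PBS alone can spread Hoechst to all nuclei, even when the lanes survived fixing and cutting. The speed is unknown, so working quickly is no safeguard.

Air-dry in the dark and image the entire uncovered section, checking that the lanes show. Then run your protocol, DAPI included. Line up the images using tissue edges and holes, never PARP staining, and place your measurement strips from the dry picture. If you already added PBS, map the lanes on a neighboring section that stayed dry.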